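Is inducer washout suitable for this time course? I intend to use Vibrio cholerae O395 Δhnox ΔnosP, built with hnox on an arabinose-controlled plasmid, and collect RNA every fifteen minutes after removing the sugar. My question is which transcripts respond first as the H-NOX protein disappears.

Yes. Washout is a poor default when it is chosen merely because a difficult construction suggests lethality. This mutant, which also has an unintended nadC deletion, grows almost normally after plasmid curing. You, however, want the order of events during protein loss, and a stable null has already passed through them.

Split a washed culture and return arabinose to one half. Sample both halves together, measuring residual H-NOX at each point. Put an empty-vector control through the same switch to identify responses to the sugar itself, and go ahead with depletion.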